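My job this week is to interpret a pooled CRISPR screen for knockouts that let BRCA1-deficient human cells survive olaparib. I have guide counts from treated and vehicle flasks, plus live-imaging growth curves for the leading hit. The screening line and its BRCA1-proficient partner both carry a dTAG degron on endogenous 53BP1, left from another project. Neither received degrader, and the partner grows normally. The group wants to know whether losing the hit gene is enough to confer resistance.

These counts arise from each knockout acting on top of whatever the tag already does. Without any degrader, tagging can lower a protein as much as tenfold. Proficient cells may shrug off scarce 53BP1, whereas BRCA1-deficient cells can become resistant, so a shared tag is no control. I will blot tagged and untagged cells for 53BP1 itself, then measure olaparib survival with hit and control guides in both tagged and untagged BRCA1-deficient lines. The controls will reveal any rescue from tagging. Only resistance in the untagged line shows that the knockout is enough.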